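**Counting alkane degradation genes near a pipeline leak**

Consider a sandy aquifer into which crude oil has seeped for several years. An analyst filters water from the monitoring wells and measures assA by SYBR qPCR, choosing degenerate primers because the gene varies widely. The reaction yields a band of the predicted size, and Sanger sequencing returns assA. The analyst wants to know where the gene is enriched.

Such counts may be overestimates. Broad primers can amplify unrelated genes, all of which bind the dye. Gels merge similar lengths and Sanger reads hide rare sequences, so both can look convincing when most sequence types are not recognisably assA.

Assay uncontaminated local wells, deep-sequence high, low and background products, and identify the reads in a general nucleotide database. Multiply each count by its fraction of target reads as a rough sensitivity check. If that fraction is small or the excess over background vanishes, redesign the primers and retest before claiming enrichment.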